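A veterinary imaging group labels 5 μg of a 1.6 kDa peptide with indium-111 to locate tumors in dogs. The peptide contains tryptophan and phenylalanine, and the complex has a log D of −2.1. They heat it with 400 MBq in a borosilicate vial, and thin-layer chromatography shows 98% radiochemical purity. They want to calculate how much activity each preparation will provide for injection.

A chromatogram describes only the liquid that was sampled. Peptide on the wall never reaches the strip, so purity and recovery are separate factors:

Usable activity = starting activity × recovery × purity × decay factor.

Recovery falls by the fraction of peptide adsorbed. Hydrophobic residues can stick despite a negative log D, and losing just 4 μg here means losing 80%. Generic surface capacities can understate this twofold or more. Until it is measured, assume recovery below 0.2, giving under 80 MBq.

The fraction lost should shrink with a less adhesive wall and more peptide. Therefore, label 5, 15 and 30 μg in silanized vials, with an untreated control, at the intended volume and heating. Assay the liquid and emptied vial, and divide decay-corrected withdrawn activity by starting activity.

Extra peptide lowers molar activity, which is MBq divided by nmol: 15 μg is 9.4 nmol, giving about 43 GBq/μmol. That need not hurt, since tumor uptake can peak at intermediate values. Evidence for both the loss and the optimum is thin, so confirm recovery at full scale and uptake in dogs.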